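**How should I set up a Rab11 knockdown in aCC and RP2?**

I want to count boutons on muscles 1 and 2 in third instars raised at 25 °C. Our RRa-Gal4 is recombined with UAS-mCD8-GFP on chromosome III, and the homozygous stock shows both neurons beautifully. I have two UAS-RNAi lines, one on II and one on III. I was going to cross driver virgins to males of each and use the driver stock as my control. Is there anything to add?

Bring the driver in from both parents, so that the larvae you dissect are homozygous for it. With two copies of the driver-GFP chromosome, third instars show aCC and RP2, with terminals on muscles 1, 2, 9 and 10. Your planned cross leaves one copy, so expect only aCC on muscle 1. RP2 could then look normal because it was hardly targeted.

Call that chromosome D and the RNAi U.

1. For the line on II, use double balancers to build U/U; D/D. Cross this to D/D and dissect U/+; D/D larvae.
2. For the line on III, let U and D recombine in females. Recover recombinants over a balancer, confirm that Gal4, GFP and RNAi are all present, and cross to D/D.
3. If a parent stays balanced, use Tubby or a fluorescent balancer so you can sort larvae. Avoid an unmarked backcross of U/+; D/+ to D/D, as only a quarter of the offspring have both U and two copies of D.
4. Give controls the same driver and reporter dosage. If you keep the simple cross for aCC alone, compare with D/+ larvae. Muscles 9 and 10 serve as internal staining controls there, but are targeted in homozygotes.
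5. Stain a pilot of each final genotype for GFP and HRP, using third instars raised at 25 °C. Look for RP2 posterior to aCC in each nerve cord hemisegment, and record the fraction of hemisegments labeled on each muscle.
6. Confirm knockdown in each neuron separately. Count only boutons traceable to it, since these muscles have several inputs.

This advice rests on qualitative imaging of one stock, and other labs' results are mixed, so include heterozygotes in your pilot. Homozygosity also doubles the reporter, meaning that a dark RP2 may still have weak Gal4 activity, and one copy can affect both neurons in embryos and first instars. Don't substitute warmer rearing or antibody amplification for the second copy without testing it.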